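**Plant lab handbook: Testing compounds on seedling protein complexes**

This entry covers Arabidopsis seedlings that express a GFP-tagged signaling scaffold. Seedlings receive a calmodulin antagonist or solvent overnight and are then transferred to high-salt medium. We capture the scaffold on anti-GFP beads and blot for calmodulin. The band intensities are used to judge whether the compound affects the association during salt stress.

1. Sample solvent-treated seedlings before and during salt exposure, because a stimulus can dismantle a complex, as EGF does to calmodulin–KSR1 in overexpressing fibroblasts. Plants need their own check.
2. Once the change is complete, compare solvent and antagonist, with and without salt, in three independent experiments. Unstressed seedlings reveal effects on resting binding.
3. Keep calcium in the buffers, since chelation can hide binding. Differences formed in tissue can survive extraction.
4. Compare calmodulin-to-scaffold ratios. Equal resting values with a drop only in solvent indicate blocked release, which explains an antagonist leaving more complex.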